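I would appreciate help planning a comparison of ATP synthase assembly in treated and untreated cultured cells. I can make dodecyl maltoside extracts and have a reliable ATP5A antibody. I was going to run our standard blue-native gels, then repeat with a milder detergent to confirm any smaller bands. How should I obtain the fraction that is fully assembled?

An F1 band looks the same whether it never joined Fo or was detached during analysis. Coomassie G-250 can cause that detachment, so blue-native gels may understate assembly. Both of your proposed runs contain the dye, and they could agree while sharing the error.

Make high-resolution clear-native PAGE your main assay. Keep the detergent-to-protein ratio constant, and add one-tenth volume each of 50% glycerol and 0.1% Ponceau S to cleared extracts. Use no Coomassie. Start with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% dodecyl maltoside at the cathode, and 50 mM bis-tris-HCl at the anode, both around pH 7.0. Separate 5–10 µg on a chilled 3–12% gradient without losing the front.

Blot for ATP5A and report the roughly 610 kDa band as a share of the whole lane, calling it semi-quantitative. Reports of dye-induced dissociation are qualitative, so check your own material by dividing one extract between the two gel types. F1 confined to the blue gel is probably an artefact.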